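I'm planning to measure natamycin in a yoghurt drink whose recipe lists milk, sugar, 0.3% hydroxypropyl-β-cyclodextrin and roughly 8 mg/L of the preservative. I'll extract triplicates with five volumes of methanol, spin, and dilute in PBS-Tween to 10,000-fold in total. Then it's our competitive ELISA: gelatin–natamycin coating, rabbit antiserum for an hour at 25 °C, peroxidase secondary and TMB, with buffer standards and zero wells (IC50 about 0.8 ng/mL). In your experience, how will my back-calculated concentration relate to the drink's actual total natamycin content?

My first expectation is that it will come out close to the total. Methanol extracts natamycin well and precipitates the milk protein, and 8 mg/L diluted 10,000-fold is 0.8 ng/mL, right at your IC50, where the curve reads best.

The ingredient that gives me pause is the cyclodextrin. It complexes natamycin, and if that hid the drug from the antibody, you'd read low against buffer standards. But it would have to keep hold of it in the well. At 3 g/L and a molecular weight of roughly 1,400, you start with about 2 mM, which becomes about 0.2 µM after dilution. Even allowing a generous binding constant of 10,000 per molar, only about 0.2% of the natamycin would be complexed. To hide a substantial share, the constant would need to be around a million per molar, far beyond what I'd expect for this cyclodextrin. These complexes also exchange quickly, and the methanol weakens them during extraction, so there's no lasting trapped pool.

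The same dilution takes the methanol down to about 0.05% and leaves too little sugar, acid or milk residue to matter, so buffer standards are appropriate.

The first expectation holds, then. Multiply the well concentration by 10,000 and you should have the drink's total natamycin, including what was complexed in the bottle, within ordinary extraction and ELISA error of roughly 10–20%.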